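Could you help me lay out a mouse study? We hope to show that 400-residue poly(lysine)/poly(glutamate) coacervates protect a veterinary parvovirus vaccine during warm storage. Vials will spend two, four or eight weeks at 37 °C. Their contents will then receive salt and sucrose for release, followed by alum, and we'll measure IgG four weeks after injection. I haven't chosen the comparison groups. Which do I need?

Your samples will differ from ordinary vaccine in what they contain as well as in how they were stored. Whenever a protective material remains in the final preparation, it can affect the readout itself, and that effect gets charged to the treatment under study.

Here the polypeptides go into the syringe. They may hide epitopes or take up room on the alum, and the salt and sugar may hinder adsorption too, although the cause is unsettled. You could blame low titers on warmth and spend months improving thermal stability, when the deficit was there on the first day.

Expect coacervate-derived parvovirus to raise less IgG than free virus even when it is unheated and fully infectious. Despite the reputation of polycations as adjuvants, treat these chains as a probable hindrance.

Before warming anything, run a pilot with four antigen groups: free virus in buffer, free virus in release solution, free virus in release solution with polypeptides, and virus recovered from coacervates. Match antigen and alum doses, and add a polypeptide-only control. Successive comparisons estimate the effects of vehicle, polymers and encapsulation. Titrate IgG against native antigen, and use the size of any gap to plan the storage study, keeping both an unheated free group and an unheated coacervate group in it.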